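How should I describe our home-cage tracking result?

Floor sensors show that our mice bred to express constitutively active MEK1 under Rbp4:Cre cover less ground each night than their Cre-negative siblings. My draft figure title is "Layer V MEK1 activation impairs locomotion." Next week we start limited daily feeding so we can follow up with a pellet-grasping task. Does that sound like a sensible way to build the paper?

That title blames cortex for something the liver might cause. Rbp4:Cre recombines there too, and active MEK1 enlarges it. Liver disease can reduce movement, although that explanation remains untested in this cross. Write "lower spontaneous activity," mention the liver, and test layer V by delivering the construct locally with a virus.

More urgently, cancel the limited feeding, because even mild restriction can kill these mutants. Take food from both groups for only 2-4 hours, starting with 2, before one 5-minute grasping session daily. Otherwise feed freely, and check their condition every day.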